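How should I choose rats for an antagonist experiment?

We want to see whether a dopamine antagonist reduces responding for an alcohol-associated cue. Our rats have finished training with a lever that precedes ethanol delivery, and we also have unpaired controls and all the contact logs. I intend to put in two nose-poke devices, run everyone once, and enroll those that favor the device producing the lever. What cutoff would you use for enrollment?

I would not apply any cutoff to that single run. With ethanol cues, the opening test can miss conditioned reinforcement, so you could discard the very rats you want. Preference may be present on only some later days, and only among sign-trackers, meaning rats that engaged the lever in training. Map it over about four daily tests before designing the dosing.

1. Classify sign-trackers from the logs before seeing any pokes.
2. Take out the fluid port and mount both devices. Optionally, give every rat a short exposure the day before testing, with no cue or reward, and balance active sides using those counts. There is no established length, so pilot for reduced but continuing poking.
3. Test on four consecutive days with no ethanol. Extend the lever for 2.5 seconds for each of the first three active pokes, then on variable ratio 2. Inactive pokes have no consequence. Time 30 minutes from the first active poke, and remove rats that make none by 60 minutes.
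4. Calculate active minus inactive pokes each day, then subtract the unpaired mean from the paired mean.
5. Fit group, device and session in one analysis. Prespecify and correct your comparisons, including sign-trackers against the remaining paired rats.
6. Plot both devices across days. Log contacts with the earned lever too, though these demonstrate attraction and cannot establish reinforcement.

Keep all four days even if you habituate, because brief exposure does not guarantee an immediate effect. The idea that exploration conceals early preference has not been proved.

Preference can also fade, so a decline after screening could be mistaken for drug action. Use this cohort to learn the timing, then compare antagonist and vehicle concurrently in a fresh one.

That check matters because laboratories differ. The late onset comes from one group's ethanol work, while others routinely get food-cue effects in one session without describing habituation.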